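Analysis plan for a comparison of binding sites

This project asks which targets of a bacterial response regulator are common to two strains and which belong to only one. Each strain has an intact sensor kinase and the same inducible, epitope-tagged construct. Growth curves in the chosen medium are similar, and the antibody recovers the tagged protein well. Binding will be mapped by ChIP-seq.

Profile every strain at both low and high induction, and interpret the maps alongside measured phosphorylation. Simply equalizing protein leaves room for a roughly fivefold difference in the phosphorylated share, even with working kinases. That can conceal common targets in either background.

Set the lower dose to give clean peaks and the upper about four times higher, for example 50 and 200 ng/ml anhydrotetracycline. Confirm the rise in protein by immunoblot. Extra induction may reveal sites where phosphorylation is scarce but add noise where it is plentiful.

Next, quantify all four conditions on Phos-tag gels, dividing the shifted band by the sum of both bands. Phospho-aspartate is labile, so keep lysates chilled and unboiled, and include a non-phosphorylatable control. Fraction times abundance gives only a rough forecast of which strain needs more inducer.

Process ChIP replicates together with untagged and uninduced samples. Hold thresholds constant, such as greater than fourfold enrichment and an irreproducible discovery rate under 0.05. A target is common when each strain passes at one or both doses. Publish the separate dose lists too, since weak binding at low induction may be physiological.

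Then plot each site's enrichment in one strain against the other, with separate panels for promoter and non-promoter peaks. Do not rank activity by peak number: reduced phosphorylation gives some regulators more peaks and strips others of binding. Search below the cutoff for missing targets. Many faint peaks that grow with induction over identical DNA suggest a global activity difference.

Absence at both doses does not establish specificity. Map binding in a kinase mutant of the more phosphorylated strain, inspect unexplained differences for gene loss or promoter changes, and check regulatory relevance against mutant transcriptomes.

Laboratories report mixed outcomes, so verify that the second dose actually recovers sites here. Recovery may be partial, and whether induction restores sites favored by low phosphorylation is untested.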